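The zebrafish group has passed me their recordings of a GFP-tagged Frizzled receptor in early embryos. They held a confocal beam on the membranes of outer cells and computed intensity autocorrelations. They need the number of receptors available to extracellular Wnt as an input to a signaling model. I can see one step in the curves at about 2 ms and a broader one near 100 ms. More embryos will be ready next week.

Only surface receptors belong in their number, so I need to know what makes that first step. GFP blinking would be the easy answer. However, nearly all of the focal depth lies outside the membrane, and Frizzled carried on internal membranes could pass through in milliseconds with its tag intact. Folding that into blinking would hand the modelers receptors that Wnt cannot reach.

The support for this reading comes from adrenergic receptors in cultured cells, so I cannot assume it in embryos. I will request paired recordings, with the pinhole at its normal diameter and at double that. A slower first step means movement, and an unaltered one means I should fit photophysics after all.

For movement, I will give weight f to a 3D term, 1/[(1 + τ/τin)√(1 + τ/(s²τin))], and weight 1 − f to a 2D term, 1/(1 + τ/τsurface). Calibration supplies the focal elongation s. Their sum gets multiplied by 1/N and a dark-state factor initialized near 8 µs, with an offset added. I can then offer (1 − f)N as the surface estimate, provided both pools have the same brightness per particle.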